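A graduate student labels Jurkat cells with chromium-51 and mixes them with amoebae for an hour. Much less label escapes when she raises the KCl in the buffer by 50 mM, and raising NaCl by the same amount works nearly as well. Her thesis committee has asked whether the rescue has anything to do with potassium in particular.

**1. Which salts should she titrate, and over what range?**
She should titrate KCl, NaCl and choline chloride alike, doubling from about 1.5 to 50 mM added, beside a no-addition reference.

**2. Why was her original comparison inconclusive?**
Control salts can themselves rescue most cells at 50 mM. Once protection approaches saturation, weak and strong inhibitors look alike.

**3. What would support selectivity?**
KCl should reach half its maximal effect at a reliably lower concentration (IC50) than either control. Potassium sulfate should confirm this with a similar IC50, counting two potassium ions per formula unit.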